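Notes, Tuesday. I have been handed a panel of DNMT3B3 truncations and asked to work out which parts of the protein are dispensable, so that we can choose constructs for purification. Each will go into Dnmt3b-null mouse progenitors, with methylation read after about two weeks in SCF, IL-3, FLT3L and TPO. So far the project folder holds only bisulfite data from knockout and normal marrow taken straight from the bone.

Each final reading will be built from three things: the methylation the cells began with, what their own enzymes added in the dish, and what the construct added. These knockouts still make DNMT3A, and cytokine culture probably keeps it high, so I expect partial recovery with no insert at all. Against fresh knockout marrow, a dead truncation would look partly active, and I might call an essential domain dispensable.

So every batch needs its own empty-vector culture, harvested with the rest. That is my zero.

I'll pick regions from the two fresh datasets and leave them unchanged throughout. With knockout mean M and normal mean W, total correction is (sample − M)/(W − M). Applying that to a full-length empty-vector pilot gives me f, and I can forecast the control as C = M + f(W − M). Until then I can only guess 0.25 to 0.5, and I'll plan on a half.

What does that cost? Suppose M were 30% and W were 70%. The control would reach 50%, leaving about 20 points for even a fully effective construct. At the same variance, the factor 1/(1 − f)² means about four times the replicates. I'll power on construct minus control, remembering that intermediate truncations will be harder to distinguish.

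For the domain map, I'll plot (treated − C)/(W − C) using each batch's observed C, and compare truncations with full-length DNMT3B3.

I also want wild-type DNMT3A as a positive control, and the active constructs retested in Dnmt3a-null cells. DNMT3B3 needs DNMT3A, so those cultures should barely shift, with or without it. If their controls do rise, I'll check reads across the deleted exons for escapers.

The evidence behind all this is slim, and the explanation is an inference. My pilot will show whether it holds in our hands, and I'll repeat it if we alter the medium or timing.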